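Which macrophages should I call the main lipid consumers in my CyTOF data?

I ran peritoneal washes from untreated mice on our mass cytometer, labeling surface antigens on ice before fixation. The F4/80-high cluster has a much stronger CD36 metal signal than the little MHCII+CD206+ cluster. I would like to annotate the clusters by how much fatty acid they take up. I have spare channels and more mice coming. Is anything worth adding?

Best answer: Yes, because that signal will probably put your labels on the wrong clusters. In naive peritoneum, MHCII+CD206+ macrophages take up more BODIPY C16 than the larger residents despite displaying less CD36. A metal-tagged antibody misses internal receptor just as a fluorescent one does, and MHCII-high cells gain surface CD36 within 20 minutes at 37 °C. Trafficking is a plausible, unproven explanation.

Spend your free channels on CPT1A, SDHA, ACC1 and G6PD. After fixation and permeabilization, stain for two hours at 4 °C with Fc block. Expect the catabolic pair, CPT1A and SDHA, to mark the high-uptake cluster, and the anabolic pair to mark residents. Cd36 and Pparg transcripts also favor MHCII+ cells, so consult any expression data you have.

Then confirm the annotation on a fluorescence cytometer. Give a million live cells 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Wash twice in cold BSA buffer, stain for viability and identity, and acquire immediately. Compare subsets within each mouse. Higher uptake should accompany higher mitochondrial potential at similar mass.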